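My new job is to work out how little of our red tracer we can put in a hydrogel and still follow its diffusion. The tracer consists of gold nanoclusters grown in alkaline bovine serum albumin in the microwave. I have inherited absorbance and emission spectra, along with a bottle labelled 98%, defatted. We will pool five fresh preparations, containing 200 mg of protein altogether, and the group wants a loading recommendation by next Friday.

These spectra come from gold emitting inside albumin, where bound fatty acids help it shine. Our protein is pure enough, which counts most, but its fat has been removed, so using the inherited spectra would set the loading unnecessarily high. Pure, non-defatted albumin would be slightly better as supplied. With our bottle, I will add six equivalents of palmitic acid straight after synthesis: 6 × 200 × 256/66,400 = 4.6 mg, dissolved in ethanol. I expect about a quarter more light. Support for that figure is narrow, so I will check a same-age, ethanol-only preparation before fixing the loading.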